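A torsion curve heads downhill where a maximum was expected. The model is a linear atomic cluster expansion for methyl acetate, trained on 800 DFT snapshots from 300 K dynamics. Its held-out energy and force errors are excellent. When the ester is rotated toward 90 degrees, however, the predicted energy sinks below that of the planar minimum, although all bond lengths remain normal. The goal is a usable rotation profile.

Check whether the energies were mean-centered. That leaves dissociated atoms level with the molecule and can distort even nonreactive motions outside the training range, which held-out frames cannot reveal.

To correct it, obtain each element's isolated-atom energy at the same DFT settings and in its ground spin state. Make these the fixed one-body terms, subtract them exactly once per atom, and refit energies and forces with no intercept or recentering. Tolerate slightly higher test errors. The remedy is not widely tested, so rescan against DFT, and strengthen smoothness regularization if dips persist.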